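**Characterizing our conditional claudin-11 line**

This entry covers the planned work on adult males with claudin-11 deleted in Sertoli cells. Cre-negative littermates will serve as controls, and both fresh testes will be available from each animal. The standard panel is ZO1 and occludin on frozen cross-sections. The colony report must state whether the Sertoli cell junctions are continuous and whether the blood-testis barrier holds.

The customary test is basal ZO1–occludin overlap, but it misses severe damage. Adult mice lacking claudin-11 retain it while their barrier leaks and their whole-mounted tubules show fragmented ZO1. A similar phenotype in our line would go unnoticed.

1. Section one testis and whole-mount tubules from the other in a few mice per genotype, so that both views come from the same animals.
2. Stain the tubules for ZO1 and project confocal stacks of the near wall, because this displays entire cell outlines. Score blind to avoid bias.
3. Inspect the control scores first, since broken outlines there mean the preparation needs troubleshooting. If only mutant whole mounts are broken, stop using cross-sections for continuity.
4. Test separate fresh testes with tracer, because continuous ZO1 does not prove sealing. Inject 15 μl (10 μl if small) of 10 mg/ml sulfo-NHS-LC-biotin in phosphate-buffered saline with 2 mM CaCl₂ between the tubules.
5. Leave on ice for 30 minutes, then fix, section and stain to locate the biotin. Record "sealed to this tracer" only if it stops at the junctions.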